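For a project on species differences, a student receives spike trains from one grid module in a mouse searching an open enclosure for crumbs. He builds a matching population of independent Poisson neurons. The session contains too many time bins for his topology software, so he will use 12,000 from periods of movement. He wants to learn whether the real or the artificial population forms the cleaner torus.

**Would choosing bins randomly be fair?**

No. Random bins tend to obscure recorded tori and favor Poisson ones, while the most active bins do the reverse.

**What should his main analysis be?**

He should analyze 12,000 random and 12,000 highest-activity bins from each population identically and report any reversal. The evidence comes from rats, so this also checks whether mice behave similarly.

**Which control does he need?**

He should multiply all simulated rates by one rectified, mean-one sum of cosines at the recorded frequencies. Under both rules, this population should behave like the recording.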